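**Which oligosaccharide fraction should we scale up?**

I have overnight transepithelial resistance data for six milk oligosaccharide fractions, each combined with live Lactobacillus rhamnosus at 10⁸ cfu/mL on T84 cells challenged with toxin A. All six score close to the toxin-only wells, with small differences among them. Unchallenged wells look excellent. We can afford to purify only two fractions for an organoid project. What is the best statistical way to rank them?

**Best answer**

Don't rank them from these data yet. Above 10⁷ cfu/mL, joint protection by lactobacilli and oligosaccharides can disappear, so you may be sorting noise. Healthy unchallenged wells don't rule this out, because excess bacteria may lower resistance only once toxin arrives.

Repeat the screen around 10⁵ cfu/mL, covering 10³ to 10⁸ in tenfold steps. Test washed bacteria with and without each fraction, plus each fraction alone, all under challenge. Include toxin alone and a reference of 20% MRS broth with toxin.

For every well, let R be final resistance over starting resistance, and calculate protection as 100 × (R_test − R_toxin)/(R_reference − R_toxin). At each inoculum, subtract the bacteria-only and fraction-only protection from the mixture's protection. Rank fractions by their peak excess, extending the range if that peak sits at an edge. Confirm the leaders on fresh cultures before paying for purification.

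Don't penalize acidic wells, as protective mixtures can finish near pH 5. The 10⁵ figure rests on limited evidence, so titrate again in your organoids.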